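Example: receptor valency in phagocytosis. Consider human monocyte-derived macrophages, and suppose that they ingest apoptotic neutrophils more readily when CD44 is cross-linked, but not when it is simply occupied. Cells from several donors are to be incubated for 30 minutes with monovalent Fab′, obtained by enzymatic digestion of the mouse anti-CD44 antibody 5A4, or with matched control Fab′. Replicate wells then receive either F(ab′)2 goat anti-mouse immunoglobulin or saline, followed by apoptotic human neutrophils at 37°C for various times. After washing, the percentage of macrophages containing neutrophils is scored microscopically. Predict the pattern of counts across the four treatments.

Let's take the macrophage's view. For the first 30 minutes, Fab′ molecules occupy its CD44 one receptor at a time, which on our premise gives no stimulus. When goat F(ab′)2 arrives, it links the bound fragments and clusters CD44 within minutes. Neither reagent has an Fc region, so Fc receptors are not recruited. The neutrophils then meet a freshly stimulated cell. Some clustered CD44 may later be internalised, but there is no long wait in which the response would be expected to fade.

Could digestion have ruined the binding site, so that the cell experiences nothing? Cleavage occurs near the hinge, well away from the variable domains, and normally preserves binding. We would need to lose most of the activity to erase the response. The design also checks this, because the same Fab′ is used with and without cross-linker. Enhancement with the secondary reagent, absent with control Fab′, would show that the fragment binds.

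The neutrophils carry CD44 too, so leftover reagents could tether some to the macrophage. Rinsing away unbound fragments before adding targets limits this, and we are scoring ingested cells with no Fc present to opsonise them. Tethering is therefore unlikely to change the ranking.

We should expect three similar treatments and one higher one. Control Fab′ with saline, control Fab′ with goat F(ab′)2, and 5A4 Fab′ with saline should all give baseline uptake that rises with time. Only 5A4 Fab′ followed by goat F(ab′)2 should give a faster rise and a clearly greater percentage of macrophages containing neutrophils. Baselines will differ between donors, and the gap may narrow late as uptake plateaus, but that ordering should hold.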